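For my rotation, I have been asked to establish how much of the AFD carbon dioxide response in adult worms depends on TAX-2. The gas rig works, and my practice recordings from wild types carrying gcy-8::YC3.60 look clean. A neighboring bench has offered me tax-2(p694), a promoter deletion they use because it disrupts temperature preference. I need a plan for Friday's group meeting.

Most people would cross the sensor into p694, compare peaks, and call whatever remains TAX-2-independent. But a behavioral defect does not make that allele a null in AFD. The late calcium rise grows in p694 and disappears in the null tax-2(ot25), so that shortcut would give me the wrong answer about the rise.

1. I will cross the same sensor into both alleles. The null will test requirement, and p694 will give me a normally bright comparison.
2. I will keep faint progeny and genotype them. The gcy-8 promoter needs tax-2 and tax-4, so the worms I am tempted to discard may be my null homozygotes. I will confirm both alleles by sequencing.
3. I will measure resting brightness, increase exposure for ot25, and give each mutant its own wild-type controls at identical settings.
4. I will record about 10–20 worms per genotype across several days, using three minutes of 3% CO2 in 21% O2 and including mock switches.
5. I will compute (Rf − R0)/R0 from YFP/CFP for each phase. For the dip, R0 covers 30–10 s before onset and Rf covers 10–30 s after. For the late rise, they cover the last 30 s before onset and the last 30 s of gas. For the spike, they cover 16–8 s before removal and 8–16 s after. I will tune these windows on wild-type traces. A pulse average could cancel dip against rise, and a peak would pick out the spike, normally three to four times the rise.
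6. Before declaring any phase missing, I will check that a change of wild-type size would stand out in my dim recordings.

I will put most trust in shared defects, such as the apparent loss of the dip. Neither allele should erase everything, and what persists in ot25 suggests another pathway. Their disagreement remains unexplained and could involve residual expression, other neurons, background, or sensor level. Rescue in AFD would help me investigate, provided I check whether the rescue promoter also depends on tax-2.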